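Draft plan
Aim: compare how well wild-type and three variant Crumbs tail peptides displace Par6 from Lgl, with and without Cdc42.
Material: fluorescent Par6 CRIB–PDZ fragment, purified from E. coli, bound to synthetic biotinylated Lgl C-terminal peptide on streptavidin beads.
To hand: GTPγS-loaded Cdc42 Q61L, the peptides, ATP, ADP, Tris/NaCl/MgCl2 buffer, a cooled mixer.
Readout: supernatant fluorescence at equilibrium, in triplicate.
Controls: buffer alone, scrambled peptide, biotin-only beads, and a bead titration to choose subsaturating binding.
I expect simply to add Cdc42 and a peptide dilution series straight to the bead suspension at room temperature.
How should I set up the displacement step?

What could complicate adding everything directly is Par6 being held in more than one way. With full-length Lgl and aPKC present, there would be kinase contacts and different phosphorylation states, so nucleotide and order of addition could matter. You have a bacterial CRIB–PDZ fragment on a synthetic peptide, with no kinase. ATP and ADP have nothing to act on, and a reversible interaction like this should reach the same equilibrium whichever component arrives first.

Cdc42 could also be a mixture of active and inactive forms, but yours is both Q61L and GTPγS-loaded, and the magnesium in your buffer helps keep the nucleotide bound. Hydrolysis over a short room-temperature incubation gives you little reason to use cooling. Short PDZ ligands generally exchange quickly too, so a long cold incubation is unlikely to buy anything.

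Nor are all the routes into the supernatant equivalent, since fluorescence there could reflect specific competition, simple dissociation on dilution, or loss of nonspecific sticking. Your buffer, scrambled peptide and biotin-only controls separate those, while the bead titration keeps excess Lgl from masking competition.

The two arms may start from different places, though. Cdc42 binding to the CRIB region can alter the PDZ domain's affinity for Lgl as well as for Crumbs. The zero-peptide point of each dilution series will show any such shift, so read each curve against its own baseline. The midpoints will then rank the four peptides within an arm, and a change between arms will describe how Cdc42 alters the balance between Crumbs and Lgl. That is the comparison you set out to make, although it is not an absolute Crumbs affinity.

Set it up as you intended. Add Cdc42 or its buffer and the peptide dilutions straight to equal portions of bead suspension in Tris/NaCl/MgCl2, at the same final volume. Mix at room temperature to equilibrium, pellet the beads and read the supernatant. Leave the ATP and ADP in the freezer.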